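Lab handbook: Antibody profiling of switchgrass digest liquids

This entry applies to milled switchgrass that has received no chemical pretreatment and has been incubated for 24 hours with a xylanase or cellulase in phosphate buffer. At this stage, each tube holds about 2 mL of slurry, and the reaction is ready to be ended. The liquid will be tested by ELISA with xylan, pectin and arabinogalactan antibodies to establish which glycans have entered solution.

1. **End the reaction with 5 minutes on ice.** Heating at 95 °C, even for 5 minutes, can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal. Protein-linked glycans probably precipitate, so boiling after clarification may be no safer.
2. Carry along enzyme-only blanks and replicate no-enzyme controls, and heat an extra control set. Grass sheds these glycans into plain buffer, and heating every tube would conceal their loss.
3. Spin at 4,000 × g for 15 minutes at 4 °C, then filter cold through low-binding 0.2 µm membranes to remove particles.
4. Snap-freeze single-use aliquots for −80 °C storage and thaw them on ice, because the enzyme survives.
5. Assay total sugar in a spare aliquot. Coat 300 ng of glucose equivalents per well to compare composition, or use a common dilution to compare release.
6. Coat a clarified control containing soluble substrate with and without enzyme, since digestion may resume during drying. If enzyme lowers the signal, read substrate epitopes from heated aliquots, and pectins and arabinogalactans from unheated ones.
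7. Approve heating only for antibody groups whose heated and unheated controls agree within replicate variation. The evidence is limited, and losses may vary with buffer and tissue.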